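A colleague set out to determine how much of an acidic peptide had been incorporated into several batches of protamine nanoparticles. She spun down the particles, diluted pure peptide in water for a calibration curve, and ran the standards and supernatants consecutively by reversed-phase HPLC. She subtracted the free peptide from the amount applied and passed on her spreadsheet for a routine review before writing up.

The subtraction is sound, but the standards lacked protamine while the supernatants contained varying leftovers. When protamine is scarce, an acidic peptide can be partly retained and come out in the next run. Losses from standards flatten the curve, overstating free peptide and understating loading. Dilute samples that follow concentrated ones can also read high. Taking the gradient to 98% acetonitrile may not help, so I recommend repeating the analysis with protamine added to every vial.

1. Separate the particles first, since added protamine could alter binding. Begin with two spins of two hours at about 21,000 g and 4 °C, moving the supernatant to a fresh tube between them.
2. Make independent duplicate standards in water at no fewer than four concentrations.
3. Add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and supernatant, even those already containing some. This 75 µg/mL addition is the essential change.
4. Inspect for turbidity. If a precipitate forms, try acidifying standards and separated supernatants before spiking, then revalidate.
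5. Use a C18 column with 0.075% TFA, roughly 3.5–66.5% acetonitrile over 15 minutes, and detection at 215 nm. The spike is unsuitable if protamine coelutes with the peptide.
6. Inject the top standard with and without the spike, placing a protamine-only blank after each. Peptide should be negligible in the blank following the spiked standard.
7. Confirm that the area holds steady from the spike level to the highest total protamine expected. Try a larger spike if it climbs or carry-over remains. Check recovery of peptide added to a real supernatant too.
8. Run the samples with standards at both ends, and calibrate on pre-spike concentrations to cancel the dilution.
9. Calculate loading (%) as 100 × (1 − supernatant concentration/total applied concentration).

The checks matter because the evidence is qualitative, from one peptide on one system, and the mechanism is unproven. No fixed correction can be applied to her existing numbers.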